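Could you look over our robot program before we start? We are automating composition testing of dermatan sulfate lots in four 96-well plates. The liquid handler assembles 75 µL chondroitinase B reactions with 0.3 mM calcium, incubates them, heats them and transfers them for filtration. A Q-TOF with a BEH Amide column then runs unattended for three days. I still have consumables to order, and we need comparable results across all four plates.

Insert one dispense between incubation and heating: 5 µL of 40 mM EDTA into every well, standards included. This gives 2.5 mM, comfortably above your calcium. Although the heater inactivates the enzyme, unchelated digests reportedly cause early loss of BEH Amide resolution, so later plates could suffer isomer overlap.

Order 30 kDa regenerated cellulose filter plates, because PEG-like material can wash out of polyethersulfone or polypropylene ones.

Finally, schedule a pooled control at intervals and compare its resolution across the three days, since the protective effect rests on limited observation.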